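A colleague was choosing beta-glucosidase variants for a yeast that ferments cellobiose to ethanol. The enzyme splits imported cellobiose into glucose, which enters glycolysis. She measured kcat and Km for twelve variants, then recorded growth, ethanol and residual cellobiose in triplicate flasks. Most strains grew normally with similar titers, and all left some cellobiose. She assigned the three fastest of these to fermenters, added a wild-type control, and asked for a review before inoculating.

Her selection is sound, and she should go ahead.

Choosing by speed can mislead when the enzyme releases something reactive, such as an aldehyde, faster than the next step can remove it. The damage may appear only at fermenter flux, and it can leave unused substrate that looks like a call for more activity. In such a pathway, it is worth spreading the runs across activity levels and including a slow variant that holds its flask titer.

Here, the enzyme releases glucose. Yeast handles that sugar readily, and supplying it from cellobiose does not create a toxic intermediate. The leftover cellobiose can reasonably be read as a sign that uptake or hydrolysis is slow. A deliberately weak enzyme would take a vessel from a more promising candidate.

The ordinary procedure applies:

1. Exclude strains that grow poorly or make clearly less ethanol than wild type, judged against the triplicate scatter. She has already chosen from the healthy group.
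2. Confirm the speed ranking with v = kcat × S/(Km + S) at several plausible intracellular cellobiose concentrations S. Check kcat/Km as well, because a high kcat helps little if Km is far above the available concentration.
3. Run the three fastest beside wild type, with matching inoculum, medium and operating conditions.
4. Measure ethanol, cellobiose and biomass over time. Compare production rates as well as final titers, since strains that eventually finish the same sugar may end with similar amounts of ethanol.
5. Replicate the best run, and test that strain under the intended feeding regime before starting another round of mutations.

Faster hydrolysis does not guarantee more ethanol per hour. If all three variants behave like wild type, she should check their expression and whether cellobiose transport sets the pace. Neither possibility calls for changing the planned runs.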